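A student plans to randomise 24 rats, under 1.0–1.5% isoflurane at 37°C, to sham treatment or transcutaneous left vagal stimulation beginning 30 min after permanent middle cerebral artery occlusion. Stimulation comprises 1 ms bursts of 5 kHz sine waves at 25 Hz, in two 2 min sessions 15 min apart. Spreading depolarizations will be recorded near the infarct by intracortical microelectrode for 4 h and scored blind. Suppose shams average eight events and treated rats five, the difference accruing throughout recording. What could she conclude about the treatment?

Let's draw the four hours as a line and mark the stimulation on it: two blocks of two minutes, both finished within about twenty minutes. Shams average one depolarization every half hour, and treated rats one every 48 minutes or so.

Now we ask whether circulation could explain that. Vagal stimulation can slow the heart, alter breathing and lower blood pressure, and peri-infarct cortex is sensitive to its oxygen supply. But those responses normally fade within seconds to minutes of switching off. Even if we abolished every event across the whole twenty minutes, we would remove only about one at the average sham rate, and the gap would open early and then stay fixed. Here it reaches three and keeps growing throughout recording. A fall in pressure or oxygenation would also tend to provoke depolarizations, which is the wrong direction.

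Could there be a lasting improvement in perfusion? Possibly, but with randomised animals under the same anaesthesia and temperature, that would be a way the treatment works, and the comparison would remain valid. Recording pressure, gases and cortical flow would help her explore that mechanism.

So, provided the interval around the difference excludes zero, we can conclude that this stimulation reduces peri-infarct spreading depolarizations by about three in four hours, or roughly 38%, with an effect that outlasts the stimulation. That applies to anaesthetised rats treated from 30 minutes after permanent occlusion. The counts alone do not establish the pathway, smaller infarcts or better recovery.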